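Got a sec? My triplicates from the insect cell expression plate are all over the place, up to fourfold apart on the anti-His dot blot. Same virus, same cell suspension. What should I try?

First, reblot the same lysates, spotting each three times and as a twofold dilution series. If repeat spots disagree, it's the blot. If they agree, the wells or extractions differ, and my first bet is uneven cell dispensing.

1. Insect cells settle within minutes, so the same suspension can deliver quite different numbers. Add virus to the bulk suspension, remix before every dispense, and resuspend before sampling. This also avoids pipetting tiny virus volumes. A trend with dispensing order is the giveaway.
2. Lysis or pellet recovery may vary. Aspirate carefully, use equal buffer volumes with detergent and nuclease, and avoid the debris after spinning. A total protein assay will show whether recovery tracks the His signal.
3. Evaporation or mixing may differ across the plate. Check whether outliers sit at the edges or have low volumes. Humidify and fill outer wells with medium. Hi5 and swollen, infected Sf9 can settle at speeds that suit healthy Sf9, so check infected wells right after stopping the shaker, and shake faster if you see sediment. For 2-mL, 96-well blocks with round wells and U-bottoms, aim for about 1,200 rpm on a 3-mm orbit.
4. The membrane may be overloaded or unevenly developed. Dilute into the linear range, check loading with Ponceau, and rock in plenty of antibody solution. Denaturing samples helps if the tag is partly buried.

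Next time, scatter the replicates and include a His-tagged standard. If the blot stays noisy, compare small nickel bead pulldowns on a gel.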